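In pH-controlled, gas-fed fermenters, clostridial strains carrying the same pathway on a large plasmid or in the chromosome can start with similar enzyme totals and differ nearly threefold by stationary phase. Expect the plasmid strain's level to fall by over a third despite selection, and the integrated strain's to rise by about half. The usual single harvest, taken in early exponential phase, can therefore make unequal producers look alike. Sample both early and late, and let final titers decide.

Expect the integrated strain to make about twice as much product in bottles and, when only the plasmid strain receives antibiotic, over ten times as much in fermenters. These expression and titer comparisons are not like-for-like, because antibiotic exposure, growth state and harvest time could also contribute. With antibiotic matched, expect a fermenter advantage of roughly five- to eightfold.

Late enzyme abundance is the likely reason for the production gap, although plasmid burden could lower both expression and titer independently. Why expression falls is unknown.

This pattern is known for the Hex#15 butanol and hexanol pathway in *Clostridium ljungdahlii* on CO2/H2, with one integration site. Check before relying on enzyme rankings in bottles, between two plasmids, or with other integration sites, organisms or pathways. Exponential sampling remains appropriate for initial promoter strength or products made only during growth.

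1. Run a pilot following optical density, pH and products to locate each strain's plateau.
2. Grow triplicate cultures side by side with matched gas supply, pH regime and antibiotic exposure, provided both strains are resistant.
3. Harvest 15–50 mL in early exponential phase and again as each strain enters stationary phase, taking more from thinner cultures.
4. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Keep the supernatant for product analysis.
5. Quantify each enzyme against peptide standards, in nanograms per microgram of soluble protein. Sum by pathway and by operon, since a good total can hide a weak operon. Include a native enzyme as a benchmark, without assuming it stays constant.
6. Divide late abundance by early abundance. If the ratio is clearly below one, test for plasmid loss or deletions. Do not reject a strain on this ratio, because cultures with falling expression can still produce well.
7. Measure final titers once production levels off.

If you need to cut a larger screen to one harvest, first check on a few strains which time point tracks final titers better. Early stationary phase is the first one to try.

By default, take both harvests under matched conditions, choose the strain by final titer, and use the enzyme levels to help explain the difference.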